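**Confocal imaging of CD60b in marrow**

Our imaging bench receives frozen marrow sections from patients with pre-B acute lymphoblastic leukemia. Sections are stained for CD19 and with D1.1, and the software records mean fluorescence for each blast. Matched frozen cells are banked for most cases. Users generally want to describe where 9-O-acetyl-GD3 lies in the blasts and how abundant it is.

1. **Record the signal as D1.1 reactivity.** The antibody recognizes a glycan and also binds numerous pre-B ALL proteins. A microscope cannot distinguish lipid carriers from protein carriers, so images may exaggerate the ganglioside to an unknown degree.

2. **Blot matched cells lysed in 1% Triton X-100, pH 7.4.** O-acetyl groups on glycoproteins can persist through SDS-PAGE and transfer. Anticipate multiple D1.1 bands, including one around 75 kDa and one around 100 kDa attributed to sialylated nucleolin.

3. **Immunoprecipitate nucleolin and probe it with D1.1.** The assignment is indirect for this clone, and your patients' patterns may differ.

4. **Expose replicate strips to active 9-O-acetylesterase, inactive enzyme or buffer.** Stain separate sets with D1.1 and an esterase-inactive hemagglutinin-esterase Fc probe. Signal lost only with active enzyme depends on O-acetylation, which cannot be assumed for every band.

5. **Analyze extracted lipids by mass spectrometry or thin-layer immuno-overlay.** Avoid alkali, which removes O-acetyl groups. This establishes whether the ganglioside is present, although it does not assign individual pixels to it.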